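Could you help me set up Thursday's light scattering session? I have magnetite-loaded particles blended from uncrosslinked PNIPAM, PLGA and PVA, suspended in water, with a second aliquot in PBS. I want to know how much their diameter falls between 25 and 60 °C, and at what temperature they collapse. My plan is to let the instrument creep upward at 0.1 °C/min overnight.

That ramp can hide almost all the shrinkage, because these blends end up larger in water when they cross their transition slowly. Measure at 25 °C, heat directly to 60 °C and measure again. About 13 °C/min with 30 seconds of equilibration works in water; report the rate you achieve.

Hot free PNIPAM aggregates for hours in PBS. Your blend may or may not, so read that aliquot promptly at a fixed delay, run a water control, and state the medium and delay. Get the collapse temperature from a separate run in 1 °C steps from 30 to 36 °C.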